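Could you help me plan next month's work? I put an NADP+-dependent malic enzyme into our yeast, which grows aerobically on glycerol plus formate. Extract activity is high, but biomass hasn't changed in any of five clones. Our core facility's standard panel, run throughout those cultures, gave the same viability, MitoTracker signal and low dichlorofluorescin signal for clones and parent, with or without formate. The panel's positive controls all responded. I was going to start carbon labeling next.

Go ahead with the labeling. With an active NADPH enzyme and flat growth on formate, I would normally ask whether the construct had raised reactive oxygen species and thereby erased its own advantage. We would test that by giving both strains antioxidant or vehicle and seeking a gain specific to the protected clones. Labs see that stress response go in either direction, so it needs checking locally. Your panel has already done so: the oxidant signal is low, mitochondria are unaffected, and the controls worked. An antioxidant has no added stress to relieve.

First, feed carbon-13 glycerol to the parent and at least three clones, and estimate flux from malate to pyruvate. High activity in an extract does not guarantee turnover in cells.

If flux is unchanged, check the enzyme's localization and its access to malate. If flux has risen, see whether the oxidative pentose phosphate pathway has slowed to compensate.

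Finally, measure substrate uptake, oxygen consumption and dry weight to assess energy supply and assimilation. If more NADPH is available without more biomass, redirect your effort to those.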